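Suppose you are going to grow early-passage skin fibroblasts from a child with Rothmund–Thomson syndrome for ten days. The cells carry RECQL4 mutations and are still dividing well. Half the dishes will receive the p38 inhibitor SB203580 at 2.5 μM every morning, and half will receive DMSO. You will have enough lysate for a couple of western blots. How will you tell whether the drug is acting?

Most of you would choose phospho-HSP27. In young, cycling Rothmund–Thomson fibroblasts, however, that signal stays up at this dose, while the activated form of MK2, the kinase between p38 and HSP27, disappears. You could end up rejecting a working drug.

So blot for total MK2. You need a doublet in the DMSO lane, with an upper band that anisomycin strengthens and phosphatase removes. If treatment erases that band and spares the lower one, the drug is acting, although inhibition may be incomplete. When you see that pattern, keep your dose where it is.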